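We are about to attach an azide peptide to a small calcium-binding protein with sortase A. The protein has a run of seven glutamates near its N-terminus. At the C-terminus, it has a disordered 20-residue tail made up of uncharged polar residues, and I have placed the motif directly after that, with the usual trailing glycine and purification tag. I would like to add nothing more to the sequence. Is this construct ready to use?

Yes, use it as it is. A disordered tail can need a glycine spacer when acidic residues crowd the five or so positions just before the motif, because they can slow ligation. Your glutamates lie at the opposite end of the chain, and the motif follows an uncharged tail long enough to clear the folded domain. Run an ordinary room-temperature pilot with the azide peptide at its intended concentration, follow it by intact mass, and scale up using the time at which product levels off.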